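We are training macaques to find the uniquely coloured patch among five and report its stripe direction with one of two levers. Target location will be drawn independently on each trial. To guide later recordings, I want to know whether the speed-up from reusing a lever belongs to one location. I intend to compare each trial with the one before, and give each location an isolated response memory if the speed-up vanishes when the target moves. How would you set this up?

I would look further back before isolating those memories. In people doing sparse colour pop-out search with frequent position repeats, the last response gives almost no advantage once the target moves, but earlier responses do help at other locations. Whether monkeys with independently drawn locations behave likewise is something your data will have to settle.

First decide how many milliseconds would matter. For each lag from 1 to 8, select trials whose target location differs from the one that many trials earlier. Subtract mean same-lever reaction time from mean different-lever time for each animal. Calculate group confidence intervals for lag 1 and for lags 2 to 8 pooled. With few animals, expect wide intervals.

If both rule out your chosen benefit, keep the isolated memories. Otherwise, fit an accumulation model with a starting point per location. Each lever press shifts all starting points towards that response, less at greater distances from the target, and old shifts fade. Compare its AIC with equal-shift and target-only versions, leaving the colour and position rules alone.

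Base the recording plan on that outcome, starting with the two intervals.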